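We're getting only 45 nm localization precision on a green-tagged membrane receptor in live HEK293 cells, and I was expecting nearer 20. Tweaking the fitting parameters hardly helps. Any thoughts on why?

Most likely you have too few photons for your background, which fitting can't fix. Green autofluorescence is strong, and 20 nm typically needs several hundred photons per spot.

Check photons and background in your fit output, after confirming camera gain and pixel size. If background is high, use TIRF, medium without phenol red, riboflavin or serum, and lower expression. If spots are dim, match exposure to the on-time and merge consecutive detections.

Motion blur comes next, since a receptor diffusing at 0.1 µm²/s moves about 140 nm in 50 ms. Image a fixed dish with identical settings. If precision improves markedly, use 5 to 10 ms exposures at higher power for live cells.

If you're still short, switch to HaloTag with JF646 for more photons and less background.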